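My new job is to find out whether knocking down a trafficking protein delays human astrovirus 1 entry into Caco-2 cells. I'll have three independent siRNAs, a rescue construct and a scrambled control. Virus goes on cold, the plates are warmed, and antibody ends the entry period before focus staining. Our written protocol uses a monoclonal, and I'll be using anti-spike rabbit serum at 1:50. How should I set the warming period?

Off-target silencing is the obvious worry, but three siRNAs and a rescue cover it.

What's less obvious is that I'm changing the thing that stops the clock. Two reagents can both block a process completely at its start and still differ in how late they can block it. A time suited to the monoclonal could thus be much too early for my serum. My scrambled wells would be sparse, and a real delay could vanish into counting noise.

For this virus, half-escape is around an hour with a monoclonal and around two with serum. Both exceed the 43 minutes for genome release, so I can't use uncoating as a ceiling either. The reason isn't established, and not every serum need be slower.

I'll calibrate on control cells with this very serum, holding it at 1:50 for one hour at one temperature. Additions will be at 0, 30, 60, 120, 180 and 240 minutes, and later if there's no plateau. Provided that the first is practically free of foci, I'll run the knockdowns wherever counts reach half the no-antibody value.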